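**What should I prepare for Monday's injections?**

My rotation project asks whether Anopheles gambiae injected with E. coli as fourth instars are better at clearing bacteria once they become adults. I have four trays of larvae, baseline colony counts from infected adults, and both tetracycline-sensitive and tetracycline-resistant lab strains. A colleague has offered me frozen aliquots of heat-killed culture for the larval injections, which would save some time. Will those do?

**Best answer:** Grow a fresh culture and inject it alive. Those aliquots may protect no better than a sterile jab, whereas live cells can lower adult burdens by half or more. Apparently the trigger has to remain through metamorphosis.

Give each larva about 34,000 colony-forming units of the sensitive strain in 69 nL. Challenge adults with the resistant strain and plate on tetracycline a day later, so carryover goes uncounted. Evidence for the mechanism is thin, so test it by running undegradable microspheres alongside killed-cell, broth and untreated groups.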